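Living systems keep changing while we wait to measure them, so early events escape us. Test vaccinated monkeys months after a viral challenge, and negative PCR results suggest that infection never happened. Yet some carry immune memory of a protein found only in the challenge virus. They were probably infected and then controlled it.

Or screen a pool of stem cells for factors that cause differentiation. The strongest work within a day, but their cells are then outgrown, and a late harvest loses them. Both times, we looked too late.

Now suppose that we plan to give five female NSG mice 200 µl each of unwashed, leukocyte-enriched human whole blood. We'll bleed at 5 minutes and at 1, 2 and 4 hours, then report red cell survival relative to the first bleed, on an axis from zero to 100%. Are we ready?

Ask what could happen before that first look, because we're building it into every result. Our 5-minute bleed is the late harvest. Part of the dose can already be missing by then, probably sequestered, so we'd overstate survival. And unlike outgrown stem cells, these can apparently return.

With this blood, the baseline sits in the trough. Expect no opening dip, but a climb off the top of that axis over 2–4 hours. So extend the axis, and pilot closely spaced bleeds from 1 minute. Add about 20 µl of washed fluorescent mouse red cells, and report recovery as the circulating human-to-tracer ratio divided by the injected one.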